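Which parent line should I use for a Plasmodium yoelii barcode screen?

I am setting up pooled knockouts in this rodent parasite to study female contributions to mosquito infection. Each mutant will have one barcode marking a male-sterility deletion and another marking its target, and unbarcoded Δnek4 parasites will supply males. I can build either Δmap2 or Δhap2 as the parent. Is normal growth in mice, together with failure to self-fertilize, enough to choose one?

Neither test shows that the deletion is harmless after fertilization. Start with Δhap2. In P. berghei crosses to Δnek4, the Δmap2 barcode sits at 50% in blood but tends to run lower and vary widely in oocysts and sporozoites, which undermines target comparisons. That evidence is narrow and may not carry over to P. yoelii, so run a replicated pilot. In drug-selected blood, midguts and salivary glands, compute background / (background + target) reads. Accept the parent if it stays near half, with scatter resembling that in blood. Otherwise, change parents before scaling up.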